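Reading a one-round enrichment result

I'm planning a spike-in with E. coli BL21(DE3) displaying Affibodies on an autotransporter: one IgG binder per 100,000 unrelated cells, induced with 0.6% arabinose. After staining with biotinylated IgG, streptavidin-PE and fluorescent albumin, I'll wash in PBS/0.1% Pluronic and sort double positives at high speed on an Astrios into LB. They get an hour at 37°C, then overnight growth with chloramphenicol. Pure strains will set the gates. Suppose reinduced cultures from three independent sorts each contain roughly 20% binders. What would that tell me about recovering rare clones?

Going from one binder in 100,000 to one in five is about a 20,000-fold increase in frequency. Because you measure it after regrowth and reinduction, the selected cells must have survived, divided and kept a working display construct. The albumin signal also confirms display, and agreement among three independent sorts makes a lucky event an unlikely explanation.

Could shear in the sorter be killing the clones you want? E. coli cells are small, have a tough envelope and generally tolerate droplet sorting well, and an hour in LB before antibiotic selection helps stressed cells recover. Binders and unrelated cells also carry the same display scaffold through the same nozzle, so any damage should fall on both similarly and would reduce yield without creating enrichment. Losses severe enough to defeat the selection would give failed or erratic cultures, which is not what three results near 20% look like.

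Sampling sets the practical limit. Screening ten million cells presents roughly 100 binders to the sorter, whereas screening 100,000 presents only one on average, so cover a real library's diversity about tenfold or more. The 20% describes purity and does not measure the fraction of input binders recovered.

The result would show that one round reproducibly retrieves viable binders of this quality from a frequency of one in 100,000. At 20%, you could pick a few dozen colonies and expect several positives, or sort again to approach purity.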